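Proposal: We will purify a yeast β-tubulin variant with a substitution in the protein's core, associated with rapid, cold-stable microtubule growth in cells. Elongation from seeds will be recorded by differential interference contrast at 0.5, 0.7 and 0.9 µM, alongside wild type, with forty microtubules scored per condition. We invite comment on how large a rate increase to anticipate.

Review: This design expects a stronger tendency to assemble, yet keeps concentrations chosen for a weaker one. Such a tendency need not confine itself to the intended sites, and past some threshold it produces material everywhere. Here, tubulin assembling off the seeds could leave you with no rate at all, making the variant look inactive. Nor can I forecast an increase, since a mutant that is fast in cells can match wild type once purified.

Begin by titrating pure variant down to about 0.1 µM. Its usable range may lie some threefold lower, where wild type does not elongate, and the comparison should then be between slopes of rate against concentration. In case no range emerges, propose a 1:1 blend against pure wild type at your three totals, noting that support comes from one mutant. Add a 0.45 µM wild-type control, which must fail to grow for the blend's growth alone to demonstrate a mutant contribution.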